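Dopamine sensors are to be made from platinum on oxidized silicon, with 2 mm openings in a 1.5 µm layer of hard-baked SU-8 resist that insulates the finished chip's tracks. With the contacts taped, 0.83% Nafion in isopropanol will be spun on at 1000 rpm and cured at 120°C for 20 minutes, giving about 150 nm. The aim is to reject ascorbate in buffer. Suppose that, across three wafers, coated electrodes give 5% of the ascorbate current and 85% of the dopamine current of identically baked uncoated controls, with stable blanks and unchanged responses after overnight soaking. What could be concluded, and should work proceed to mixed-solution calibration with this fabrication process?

The Nafion first meets the chip as a dispersion in isopropanol. That solvent could disturb an uncured resist, but hard-baked SU-8 is highly crosslinked and tolerates both brief exposure and a 120°C cure. Tape keeps the polymer off the contacts. During spinning, some may collect against the 1.5 µm step around each opening, but that rim occupies little of a 2 mm electrode.

Once the chip is immersed, ascorbate could reach platinum through the film, through pinholes or beneath a lifted edge. The 5% residual current includes all those routes, so extensive bare areas are excluded. Progressive detachment or leakage onto the tracks should change the responses or the background, and neither changes after soaking. Stable blanks also argue against troublesome electroactive material leaching from the resist.

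A low ascorbate current could alternatively mean that the platinum has been blocked indiscriminately. Retention of 85% of the dopamine current rules that out as the main explanation, and identically baked controls account for heating. The pattern fits a sulfonated film that excludes anionic ascorbate while admitting cationic dopamine. Because dopamine can accumulate in Nafion while diffusing more slowly through it, the 85% describes the net response and is not a permeability.

The dopamine-to-ascorbate response ratio has therefore improved by 0.85 divided by 0.05, or 17-fold. Obtaining this across three wafers supports a repeatable process, with stability established over an overnight soak.

After oxidation at the electrode, dopamine becomes a quinone that ascorbate can reduce back to dopamine, potentially increasing the signal. A large ascorbate excess could also contribute appreciable current despite 95% rejection. Separate solutions cannot establish accuracy under those conditions, but these are the effects that mixed-solution calibration measures, and neither suggests a fabrication fault.

The supposed results would show that the coating rejects most ascorbate in buffer at a modest cost in dopamine response. Work should proceed to mixed-solution calibration with the process unchanged.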